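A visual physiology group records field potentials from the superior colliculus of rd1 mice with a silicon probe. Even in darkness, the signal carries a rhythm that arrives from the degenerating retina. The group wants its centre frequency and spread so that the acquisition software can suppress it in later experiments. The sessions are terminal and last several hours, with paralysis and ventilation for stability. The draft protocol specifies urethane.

Start with the source. Coupled bipolar and AII amacrine cells generate the rhythm, and ganglion cells relay it to the brain. Its timing depends on potassium conductances and inhibition. A systemic anaesthetic reaches this circuit, so any change it causes travels to the probe.

Urethane causes such a change, giving a tall peak near 7-8 Hz, roughly 1 Hz wide. A filter built around it would be too low and too narrow. NMDA blockade, by contrast, spares the rhythm, which favours ketamine. Ketamine/xylazine gives a 10-15 Hz peak about 5 Hz wide, matching isolated retina in frequency even with paralysis and ventilation. The procedure follows from this.

1. Replace urethane with intraperitoneal ketamine (87.5 mg/kg) and xylazine (10 mg/kg). Supplement before an hour passes with 10% of the ketamine dose. Omit diazepam, which nearly abolishes the rhythm, and avoid isoflurane and barbiturates.
2. Establish the top-up schedule in unparalysed mice. Secure surgical anaesthesia and ventilation before giving pancuronium (0.4 mg/kg intraperitoneally), then monitor heart rate continuously and supplement at any sign of arousal.
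3. Record in darkness at 0.1-500 Hz, sampling at 2 kHz. Filter five-second epochs at 1-45 Hz, reject artefacts and average the spectra.
4. Fit log power as an aperiodic background plus Gaussian peaks, A exp[-(f - μ)²/(2σ²)]. The centre is μ. The Gaussian halves where |f - μ| = σ√(2 ln 2), so its full width at half maximum is 2.355σ.
5. Centre the filter on the median across mice, and widen the median width to cover the spread of centres.
6. Check that the peak is absent in healthy mice and follows neither ventilation nor heartbeat.

The anaesthetic evidence comes from few animals, none awake, and the colliculus has rhythms of its own. Confirm the peak with a corneal electrode and keep the filter tunable.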